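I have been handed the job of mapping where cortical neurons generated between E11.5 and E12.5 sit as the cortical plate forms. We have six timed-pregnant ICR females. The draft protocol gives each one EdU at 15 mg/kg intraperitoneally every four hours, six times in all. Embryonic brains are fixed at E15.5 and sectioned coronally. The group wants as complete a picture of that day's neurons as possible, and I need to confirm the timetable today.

Is there any reason to thin out these injections? There would be if the litters had to be born and raised. At this stage, dosing every four hours can lead to the loss of nearly all pups through stillbirth or abandonment, and I would then drop to four doses six hours apart.

Our brains go into fixative at E15.5, though. Nothing depends on delivery or nursing, so I can choose the interval for coverage, and close spacing makes it less likely that a progenitor gets through S phase between pulses.

I will keep the draft. Counting noon on the plug day as E0.5, I will inject at noon on E11.5, then at 16:00, 20:00, midnight, 04:00 and 08:00. I will map strongly and weakly labeled cells separately, since progenitors that keep dividing pass diluted label to later neurons. EdU can still harm tissue, so I will compare cortical thickness and cell death with vehicle-injected controls, as I normally would. The timetable can go out as written.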